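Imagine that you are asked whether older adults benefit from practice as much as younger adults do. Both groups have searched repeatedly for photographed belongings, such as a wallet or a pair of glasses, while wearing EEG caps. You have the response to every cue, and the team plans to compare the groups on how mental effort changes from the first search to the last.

Before comparing ages, ask what is changing. Voltage goes up when a positivity grows, but also when a negativity fades, and photographs tend to give you the second. Assume a late positive component, and your best learners could seem to be straining hardest.

So average over repetitions in each group, using a mastoid reference. Examine Fz, Cz and Pz, and map 475–700 milliseconds. Is the wave negative and frontocentral? Then compare changes in signed mean Cz voltage, counting rises as shrinkage. Measure the earlier N2 and N400 separately, since your groups may also differ in novelty and familiarity responses.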